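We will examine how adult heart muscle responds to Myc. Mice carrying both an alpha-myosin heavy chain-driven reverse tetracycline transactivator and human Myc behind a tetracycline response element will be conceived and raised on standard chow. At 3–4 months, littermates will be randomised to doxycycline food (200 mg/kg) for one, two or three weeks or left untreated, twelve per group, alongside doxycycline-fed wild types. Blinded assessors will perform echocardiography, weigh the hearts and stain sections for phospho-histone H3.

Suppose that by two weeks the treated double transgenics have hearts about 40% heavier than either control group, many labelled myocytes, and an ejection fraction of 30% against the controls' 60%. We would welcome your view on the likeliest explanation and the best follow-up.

The first consideration is whether the hearts were normal before induction. Tetracycline-responsive transgenes can leak, and months of low Myc expression could alter the myocardium. To explain this result, however, leak would have to produce substantial disease, which would also appear in untreated double transgenics. Those mice match wild types in heart weight and have an ejection fraction of 60%, so any leak is too small to account for the difference. The doxycycline-fed wild types likewise exclude the drug alone.

The second consideration is what the labelling means. Phospho-histone H3 marks late G2 and mitosis, but does not demonstrate completed division. Adult myocytes commonly replicate DNA and become polyploid or multinucleated instead. Explaining the added mass through proliferation would require something like 40% more myocytes within a fortnight, which is much less likely than enlargement of existing cells. Dividing interstitial cells can also be mistaken for myocytes, although this is unlikely to explain widespread labelling and is readily checked with PCM1 and a membrane stain.

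The likeliest explanation is therefore that Myc drives adult myocytes into growth and cell-cycle re-entry, producing a hypertrophic cardiomyopathy with systolic failure. Sarcomere disassembly, metabolic disturbance and cell death could each weaken contraction. The data would establish Myc as the trigger, while leaving open whether cycling itself causes the failure.

The best follow-up is to induce Myc while blocking cell-cycle entry, with a CDK inhibitor or preferably a myocyte-specific genetic approach, confirming that Myc stays high and EdU incorporation falls. Preserved ejection fraction would implicate cycling, while persistent failure would point to Myc's other actions. The one-week hearts should be examined for myocyte size, ploidy, apoptosis and mitochondrial function to establish what changes first, and a doxycycline withdrawal arm would test reversibility. Given the severity at two weeks, the three-week group needs close monitoring and early humane endpoints.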